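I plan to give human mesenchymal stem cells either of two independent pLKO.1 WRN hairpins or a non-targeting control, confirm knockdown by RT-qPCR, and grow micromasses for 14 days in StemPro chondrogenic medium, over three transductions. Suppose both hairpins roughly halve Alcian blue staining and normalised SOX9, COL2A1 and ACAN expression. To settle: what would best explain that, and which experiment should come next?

Let's start with what agrees. Two independent hairpins are unlikely to share an off-target effect, and the non-targeting control accounts for transduction and selection. We also have less matrix alongside lower expression of SOX9 and two of its targets, which fits a weakened cartilage programme.

Could we be lowering the related helicase BLM as well? Hairpins recognise nucleotide sequence, so similarity between the proteins is not enough. Both would have to silence BLM substantially and give similar phenotypes, which is unlikely with different target and seed sequences. If BLM instead changed because WRN was lost, that would be a downstream consequence of the intended knockdown, and our attribution would hold.

Could we simply have fewer cells? WRN supports replication and telomere maintenance, so losing it can slow growth or induce senescence, and smaller micromasses would bind less Alcian blue. That could explain some of the staining, but cell number alone would not halve normalised transcripts. Senescence or poorer condensation could lower those too, though either would be a route by which WRN loss impairs differentiation. This limits what we can say about mechanism, since we have not shown that WRN regulates SOX9 directly.

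Our best explanation is therefore that these cells need WRN for efficient chondrogenesis. Next we should do a rescue, giving knockdown cells hairpin-resistant WRN or empty vector, confirming near-normal protein levels, and seeding equal viable numbers for the same 14-day assay. We would expect wild-type WRN to restore the three transcripts and matrix per unit DNA. We should introduce it before or alongside the hairpin, because established senescence may not reverse. Adding helicase-dead and exonuclease-dead versions, with early EdU and senescence measurements, would then show which activity matters and whether growth arrest precedes the defect.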